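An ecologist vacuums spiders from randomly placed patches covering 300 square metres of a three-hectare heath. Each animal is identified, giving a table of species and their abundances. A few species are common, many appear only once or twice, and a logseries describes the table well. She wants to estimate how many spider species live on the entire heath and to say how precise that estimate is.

Collecting n individuals from area a reveals s = α ln(1 + n/α) species, which determines α. With ω = aα/n, the full area A holds S = α ln(1 + A/ω), leaving U = S − s unseen.

Write x = a/(a + ω) and X = A/(A + ω). Chance in the unseen number contributes variance U. The fitted α has variance α/(s/α − x), and U changes with α at rate U/α − X + x. Hence, if the logseries holds throughout,

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

Report S ± 1.96√Var(S). Fisher's limiting variance, α ln 2, ignores the sampled fraction, making margins roughly three to five times too narrow at 1% coverage.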